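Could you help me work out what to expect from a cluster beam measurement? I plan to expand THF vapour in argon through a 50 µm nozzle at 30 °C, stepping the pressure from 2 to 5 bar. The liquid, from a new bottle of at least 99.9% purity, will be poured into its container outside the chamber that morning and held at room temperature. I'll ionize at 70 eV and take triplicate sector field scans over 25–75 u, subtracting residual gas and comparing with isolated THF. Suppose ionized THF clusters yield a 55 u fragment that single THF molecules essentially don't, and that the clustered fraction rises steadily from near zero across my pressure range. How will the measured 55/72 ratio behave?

If this measurement misled despite good replicates and background subtraction, the likeliest unseen cause would be something that enters with the beam and contributes at 55 u. Pouring the THF in air offers one route, since oxidation products would be absent from both the residual gas and a separately handled reference. A product such as 3-hydroxybutanal might then be mistaken for a cluster fragment.

However, THF autoxidation is a slow radical process that usually becomes significant over weeks or months and gives mainly the hydroperoxide. Forming 3-hydroxybutanal would require further rearrangement. A few hours at room temperature, starting with a new bottle and then under argon, should produce only traces. These products are also much less volatile than THF, so they would be depleted in the vapour. A contribution of even 1% of the 72 u signal would probably require impurity far above that expected here. Moreover, its vapour ratio to THF would be nearly independent of argon pressure, giving a small offset rather than a steady rise.

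Another possibility is that pressure changes the denominator. THF's vapour pressure stays near 0.2 bar, so its fraction at saturation falls from roughly 10% to 4% as the pressure rises, and beam transmission may change too. These overall intensity changes largely cancel in the ratio. Clustering also removes free molecules that supply 72 u, while ionized clusters return some signal there and divert some to protonated THF and larger ions. This can bend the curve, but reversing it would require cluster fragmentation to shift sharply away from 55 u as size grows, which nothing given suggests.

The measured 55/72 ratio should therefore start near the very small isolated-THF value at 2 bar and rise steadily towards 5 bar, tracking the clustered fraction, though not necessarily in proportion. Under the stated assumptions, that rise can reasonably be attributed to THF clusters, with oxidation during filling making a negligible contribution.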